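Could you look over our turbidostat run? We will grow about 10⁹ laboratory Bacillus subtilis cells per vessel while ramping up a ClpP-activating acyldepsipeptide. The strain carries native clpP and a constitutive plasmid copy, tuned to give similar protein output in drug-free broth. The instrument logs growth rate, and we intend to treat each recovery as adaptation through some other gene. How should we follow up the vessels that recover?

Suspect clpP first. One assembly-defective missense allele can tie up normal subunits in dead complexes, so resistance may arise as often as without the plasmid. At 10⁻⁶, each vessel would already hold about 1,000 mutants.

Remeasure each source's output during drug exposure, because induction of the native promoter can overwhelm your tuning. Mutations in the stronger source should tolerate higher doses.

Since evidence is limited, compare resistance frequencies with and without the plasmid beforehand, and redesign if they match. From recovered clones, sequence chromosomal and plasmid clpP separately, including promoters, before pursuing other genes.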